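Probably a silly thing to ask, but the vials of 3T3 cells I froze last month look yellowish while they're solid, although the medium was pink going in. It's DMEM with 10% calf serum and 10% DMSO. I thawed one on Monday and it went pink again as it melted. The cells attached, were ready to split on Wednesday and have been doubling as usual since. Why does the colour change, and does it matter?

The colour change is normal, and your cells are fine. The pink comes from phenol red, the pH indicator in DMEM, which turns yellow in acidic conditions. As the medium freezes, nearly pure water forms the ice, leaving the salts, dye and DMSO concentrated in small pockets. The cold and concentration shift the buffer and dye equilibria, and some buffer salts can crystallise out, favouring the yellow form. Melting reverses all this, so the pink returns.

Cells that attach, need splitting in two days and double as usual are the best evidence that the freeze worked, so you can use the remaining vials and keep the same recipe. Just judge the colour of medium once it has thawed, as its shade when frozen tells you very little.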